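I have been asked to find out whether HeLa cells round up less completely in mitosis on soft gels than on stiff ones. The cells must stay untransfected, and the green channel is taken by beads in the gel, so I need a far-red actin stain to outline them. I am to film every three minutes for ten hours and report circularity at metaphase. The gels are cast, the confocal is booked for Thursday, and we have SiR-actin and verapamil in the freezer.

If I rushed in with those two reagents, I could report poor rounding that my own stain had caused. SiR-actin binds filaments tightly and stabilises them. In HeLa cells, even 100 nM for six hours can produce aggregates and blebs, and adding verapamil can bring on blebbing within an hour. Circularity is 4π × area / perimeter², so blebs that lengthen the outline by 10% at constant area would lower it by 17%. Dropping to 30 nM would just leave me with faint staining after two hours.

The decision that matters most is therefore the probe. Here is my plan.

1. I will order SiR-XActin, a different compound that binds about 100 times more weakly and disturbs actin less.
2. I will add 0.5–1 µM to the medium, starting at 1 µM, which labels dividing HeLa cells evenly.
3. I will leave out verapamil, since this probe does not need it here.
4. I will incubate for about two hours at 37°C.
5. I will film without washing and put probe in any replacement medium, because the signal washes out quickly.

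Before the real run, I need a twelve-hour pilot on both gels to cover staining plus filming. I will choose the lowest dose that outlines most of the cells visible in transmitted light. In that same channel, I will compare circularity and blebbing with solvent-only dishes, then check the fluorescence for aggregates and thickened fibres. Brief polar blebs in anaphase are normal, but blebbing throughout rounding or across many interphase cells suggests an artefact. Normal division times will not clear the stain, because shape can be distorted while timing holds.

The evidence comes from the probe's developers and is mostly qualitative, and the circularity bias is inferred from geometry. I will move Thursday's booking if the pilot is not finished.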